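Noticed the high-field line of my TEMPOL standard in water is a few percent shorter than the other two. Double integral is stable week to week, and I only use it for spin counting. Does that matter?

No, it doesn't matter for spin counting, and it is what a healthy TEMPOL sample should look like. Even in water, tumbling does not completely average the g and hyperfine anisotropy, so at X-band the high-field line is slightly broader than the other two. Peak-to-peak height varies roughly as the inverse square of linewidth, so a line only 2% broader is about 4% shorter while having the same area.

Your stable double integral is the check that counts, so carry on using the standard as it is. Integrate across all three lines, with enough flat baseline on either side to include the wings. A sweep of about 100 G is usually comfortable for TEMPOL, and keeping the same limits and baseline correction makes the weekly values comparable.

The larger errors in spin counting come from differences between the standard and the unknown. Use the same type of capillary, filling height, position and temperature, and ideally the same solvent, because water lowers the resonator Q considerably. Keep both samples below saturation, which you can confirm by checking that the double integral halves when you reduce the power fourfold. Around 1 to 2 mW is a reasonable place to start. If gain, modulation amplitude or number of scans differ, normalise for them, checking first whether your software already does so.

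A stable integral shows that the standard is reproducible, but its absolute accuracy still depends on how well the original concentration was known, so keep that in mind when quoting uncertainties. It is also handy to log the ratio of high-field to centre-line height alongside the integral. If that ratio ever falls noticeably, tumbling has slowed, usually because the sample is colder or more viscous, and even then the area remains the right measure.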